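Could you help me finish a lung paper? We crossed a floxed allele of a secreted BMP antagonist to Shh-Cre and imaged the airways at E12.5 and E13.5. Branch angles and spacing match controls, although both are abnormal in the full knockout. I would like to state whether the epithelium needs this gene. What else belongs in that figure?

Measure deletion first, using an in situ probe within the floxed exon at both stages. Shh-Cre acts early, but any cells it misses can supply their neighbors. Next, repeat with Sox9-Cre and Cre-only controls, checking for deletion in cartilage precursors too. A later driver can reveal defects the standard one missed, so score branches formed after its onset. Experience varies between labs, so check both drivers on your allele. Until loss proves near-complete, write: "No branching defect was detected in Shh-Cre mutants at E12.5 or E13.5. This does not exclude an epithelial requirement."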